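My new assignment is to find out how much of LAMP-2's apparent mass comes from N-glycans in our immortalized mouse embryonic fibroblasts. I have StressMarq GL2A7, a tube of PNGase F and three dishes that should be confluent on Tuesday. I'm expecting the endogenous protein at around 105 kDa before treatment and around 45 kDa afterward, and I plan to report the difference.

That subtraction needs two bands, and I may get only one. These are the very cells and antibody in which PNGase F wipes out the LAMP-2 signal. I couldn't read a mass from that, or even claim that the missing smear meant complete digestion. Since labs don't all get the same outcome, I need to see what happens at my bench.

The first dish will supply a digest and a mock, heated and incubated together, with the enzyme left out of the mock. I'll load the pair twice, using GL2A7 on one half of the membrane and the LAMP-1 antibody C54H11 on the other.

I need good mock signals and a lowered LAMP-1 band before interpreting anything. With those in hand, a GL2A7 core band gives me my number. An empty digest lane means trying an antibody validated on deglycosylated mouse LAMP-2, starting with one against our isoform's cytoplasmic tail, which carries no sugars.

I'll look for that backup today and keep the other two lysates frozen until the first blot tells me which antibody to use.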